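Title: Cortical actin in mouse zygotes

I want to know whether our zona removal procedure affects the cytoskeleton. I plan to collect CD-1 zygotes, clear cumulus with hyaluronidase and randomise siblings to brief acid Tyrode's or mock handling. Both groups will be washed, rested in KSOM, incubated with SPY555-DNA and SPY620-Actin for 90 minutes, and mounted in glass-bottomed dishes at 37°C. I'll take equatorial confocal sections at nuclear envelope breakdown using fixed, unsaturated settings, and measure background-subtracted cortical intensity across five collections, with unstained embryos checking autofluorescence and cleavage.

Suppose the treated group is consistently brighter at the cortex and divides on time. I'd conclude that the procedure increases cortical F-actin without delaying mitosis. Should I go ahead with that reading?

Before a cortical filament can appear in these images, a probe molecule has to reach it. In a control zygote, SPY620-Actin must pass through the zona, cross the membrane and accumulate against any efflux. In a treated zygote, it meets a bare surface recently exposed to acid. The zona is porous to small molecules, so I would not assume it is a strong barrier, but it could bind or delay a hydrophobic dye, and acid exposure could alter uptake or export. If labelling is still rising after 90 minutes, even a modest difference could brighten the cortex without adding any actin.

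Fixed settings and unstained embryos cannot distinguish those explanations, and a loading difference would recur in all five collections. The DNA dye is not a dependable normaliser because its uptake could change too. The actin probe is also derived from jasplakinolide, so embryos taking up more might stabilise more filaments, creating a real increase that depends on the stain.

I am less worried about the remaining steps. Both groups receive hyaluronidase, washing and recovery in KSOM, and imaging at nuclear envelope breakdown matches their cell cycle stage. Zona-free embryos may settle against the glass, but equatorial sections avoid the contact surface, and marked flattening would be visible. Dividing on time argues against a gross mitotic delay, although it says little about whether dye loading was equal.

I would not yet conclude that cortical F-actin increases. My one addition would be to fix treated and mock siblings at nuclear envelope breakdown, without exposure to the live actin probe, then permeabilise and stain with saturating phalloidin, removing the control zonae after fixation so that access is matched. If the difference persists, your reading is well supported. Until then, I would report brighter probe labelling with no detectable delay in division. I am confident the ambiguity matters, though unsure how much of the brightness it explains.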